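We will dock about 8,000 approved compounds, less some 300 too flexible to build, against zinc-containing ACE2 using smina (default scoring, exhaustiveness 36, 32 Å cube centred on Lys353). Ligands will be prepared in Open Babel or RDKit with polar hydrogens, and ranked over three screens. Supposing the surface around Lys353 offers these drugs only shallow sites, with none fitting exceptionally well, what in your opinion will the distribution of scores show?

Let's follow one ligand through the run. We drop it into the box, where it is repeatedly moved, twisted and relaxed against a rigid protein. It keeps the protonation state we gave it, and it is rewarded for contact, hydrophobic burial and hydrogen bonds, with a penalty for flexibility. On a shallow surface it finds many similarly mediocre resting places, and a bigger molecule generally collects more contacts.

Could we stop it before it finds its best pose? Our box is fairly large, but exhaustiveness 36 is over four times the default, we run three screens, and the most flexible compounds are gone. Missing one shallow minimum usually means landing in another within a few tenths of a kcal/mol. We would need errors of a couple of units across much of the library to reshape the distribution, which is unlikely, although close ranks will shuffle.

Could it wander somewhere deeper? The cube extends 16 Å along each axis and may take in part of the catalytic cleft. Default scoring gives no large reward for zinc coordination, so we wouldn't expect a separate population of chelators. Cleft poses could strengthen the favourable tail, so we should look at where the leaders sit.

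We should therefore see one broad, smooth hump, centred very roughly at −5 to −7 kcal/mol, with tiny compounds trailing towards weaker scores and large, rigid, hydrophobic ones reaching perhaps −9 or −10. The top compounds will be closely spaced, with no detached group of outstanding hits, and their lead will mostly reflect size and hydrophobicity.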